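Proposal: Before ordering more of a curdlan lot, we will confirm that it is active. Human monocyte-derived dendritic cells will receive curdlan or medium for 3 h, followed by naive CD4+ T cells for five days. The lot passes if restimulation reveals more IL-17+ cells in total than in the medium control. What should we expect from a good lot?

Review: The responders here join cells that are still developing their signals, and an incomplete message can produce a different fate. Dendritic cells need many hours to activate TGF-β after curdlan, which probably explains why most IL-17+ cells also make IFN-γ after 3 h of priming, whereas few do after 48 h.

That could mislead you only if your decision depended on the kind of TH17 cell induced. Your criterion counts an IL-17+ cell whether or not it makes IFN-γ, and short priming does induce such cells. Expect a good lot to exceed the control. Keep the 3 h schedule, and record the result as IL-17 induction after 3 h of priming.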